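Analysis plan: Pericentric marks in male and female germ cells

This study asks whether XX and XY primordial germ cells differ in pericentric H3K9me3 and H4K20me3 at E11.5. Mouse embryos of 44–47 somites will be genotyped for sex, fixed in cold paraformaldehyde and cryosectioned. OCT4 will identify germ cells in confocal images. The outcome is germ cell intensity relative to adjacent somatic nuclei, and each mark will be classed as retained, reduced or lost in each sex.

Only sections post-fixed on the slide for 30 minutes at 37 °C will enter the primary analysis. We will use 4% paraformaldehyde and no heat retrieval. Routine fixation can mimic loss specifically in germ cells, so normalising to soma cannot correct it, whereas additional fixation preserves the signal. Because support from sections is limited and qualitative, companion slides given ten minutes at room temperature will test fixation dependence. Every difference will be checked in drying-down nuclear spreads from fresh gonads. The class "lost" requires absence in both post-fixed sections and spreads.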